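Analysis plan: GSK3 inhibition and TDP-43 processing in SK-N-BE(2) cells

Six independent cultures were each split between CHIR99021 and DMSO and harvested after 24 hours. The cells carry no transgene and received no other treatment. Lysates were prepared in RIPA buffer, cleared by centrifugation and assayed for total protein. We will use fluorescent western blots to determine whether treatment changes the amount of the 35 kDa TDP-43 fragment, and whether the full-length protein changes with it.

**Antibody.** We will start with the mouse monoclonal Abcam ab57105, because this choice can determine the conclusion. The common rabbit polyclonal Proteintech 10782-2-AP can give a good full-length band without reliably revealing the basal fragment. Its overlapping immunogen does not guarantee sensitivity. Since the fragment can fall by more than half while full-length protein holds steady, missing it would make an active treatment look inactive.

**Pilot.** Support for this preference is limited, and findings vary among laboratories. We will therefore compare our lots of both antibodies on spare DMSO lysate. We will proceed only with an antibody whose fragment band would stay measurable after falling by more than half. An absent band will prompt us to question detection before inferring an absence of cleavage. Longer exposure may not help, because it also raises background.

**Blotting.** Equal amounts of protein will be separated on 4–12% gels and wet-transferred to PVDF. Membranes will receive ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary. Vinculin will be the loading control.

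**Imaging.** We will record an unsaturated image of the 43 kDa band and an overexposed view to locate the fragment. Each band will be quantified from raw data in which it is unsaturated, after checking that full-length signal does not spread into the fragment's region.

**Calculation.** After local background subtraction, we will calculate full-length/vinculin, fragment/vinculin and fragment/full-length. Each will be divided by its paired DMSO value and summarised across the six cultures with a confidence interval. Agreement between the fragment measures will argue against a normalisation artefact.

**Identity.** If material permits, we will confirm that TDP-43 knockdown weakens the band. A caspase-generated fragment should also rise with staurosporine and fall with Q-VD-OPh.

**Interpretation.** Conclusions will cover soluble protein only. A decrease alone will not distinguish reduced cleavage from faster clearance or aggregation.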